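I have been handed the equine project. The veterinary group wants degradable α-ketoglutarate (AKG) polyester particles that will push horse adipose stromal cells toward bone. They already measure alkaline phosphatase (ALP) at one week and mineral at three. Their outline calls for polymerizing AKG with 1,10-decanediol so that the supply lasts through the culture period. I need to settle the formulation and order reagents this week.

What else will these cells receive? Hydrolysis frees one diol per AKG, and engulfed particles may release it internally. That choice can reverse the outcome. Decanediol particles suppress pre-osteoblast differentiation and amplify macrophage inflammation, whereas 1,8-octanediol particles promote differentiation with little macrophage effect. I should therefore select for tolerability ahead of duration.

I will melt equimolar AKG and octanediol and stir without catalyst at 120 °C under vacuum for 36 hours. After precipitating from dichloromethane into methanol, I will emulsify with probe sonication, since smaller particles tend to work better. A more hydrophilic polyethylene glycol copolymer is worth making too.

The evidence covers just two diols, and horse cells might rank them differently. I will titrate both free diols and both finished particles, because a harmless concentration in the medium cannot clear something that cells swallow. To go forward, a formulation must beat untreated, diol-only and size-matched PLGA controls on ALP and mineral. I also need equine macrophages, to check cytokines with and without lipopolysaccharide.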